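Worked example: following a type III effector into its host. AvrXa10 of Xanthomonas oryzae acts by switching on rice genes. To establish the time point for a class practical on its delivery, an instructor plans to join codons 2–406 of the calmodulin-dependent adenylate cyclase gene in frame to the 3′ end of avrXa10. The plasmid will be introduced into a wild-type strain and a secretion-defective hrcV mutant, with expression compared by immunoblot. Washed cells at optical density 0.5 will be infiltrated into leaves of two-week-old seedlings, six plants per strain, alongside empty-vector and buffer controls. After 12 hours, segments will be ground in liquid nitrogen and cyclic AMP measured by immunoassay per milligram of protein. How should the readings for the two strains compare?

The cyclase fragment needs calmodulin, which bacteria lack and plant cells supply. It has no export signal of its own, so it makes substantial cyclic AMP only when an attached effector carries it into the host cytoplasm.

Could adding about 400 residues stop that happening? Type III targeting information lies at the effector's amino terminus, which this carboxy-terminal fusion leaves intact, and the cyclase domain unfolds readily enough to pass through the apparatus. The tag might affect how well AvrXa10 activates rice genes, but the reading depends only on arrival and does not require gene activation.

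Given comparable expression on the immunoblot, leaves receiving the wild-type strain should contain far more cyclic AMP per milligram of protein, roughly tenfold or more above background. The hrcV mutant makes the fusion but cannot inject it, so its readings should lie close to the empty-vector and buffer controls. That clear separation would make 12 hours a suitable time point for the practical.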